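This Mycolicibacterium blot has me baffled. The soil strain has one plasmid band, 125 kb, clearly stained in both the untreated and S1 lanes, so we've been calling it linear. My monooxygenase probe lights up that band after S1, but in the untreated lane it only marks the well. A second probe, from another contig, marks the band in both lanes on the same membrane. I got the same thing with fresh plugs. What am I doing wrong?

Probably nothing. Your best bet is two plasmids of about 125 kb, one circular and the other possibly linear. The circle carries the monooxygenase and stays in the well until S1 opens it, when it lands on top of the other. That other plasmid enters the gel in both lanes and binds your second probe, but some circles also band without S1, so its form needs testing. Poor lysis or transfer wouldn't reproducibly affect just one probe.

To confirm it, I'd do the following:

1. Check the assembly for separate replication genes on the two contigs, and see whether either closes into a circle.
2. Digest plugs, without S1, using an enzyme predicted to cut the monooxygenase plasmid once, and use both probes. A circle should give a single 125 kb monooxygenase band. Test the second plasmid with its own single cutter, well away from the putative ends. A circle gives one full-length fragment and a linear plasmid two shorter ones, though your probe may detect only one.
3. Try a longer S1 run with a narrow switch range, around 5 to 15 seconds at 6 V/cm. A doublet would support two plasmids, although a single band wouldn't exclude them.

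If the contigs are too fragmented to choose an enzyme, go straight to long-read sequencing. Meanwhile, don't record the monooxygenase as being on a linear plasmid, and track both probe targets in any curing or mating experiments, since one plasmid could disappear without the band going.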